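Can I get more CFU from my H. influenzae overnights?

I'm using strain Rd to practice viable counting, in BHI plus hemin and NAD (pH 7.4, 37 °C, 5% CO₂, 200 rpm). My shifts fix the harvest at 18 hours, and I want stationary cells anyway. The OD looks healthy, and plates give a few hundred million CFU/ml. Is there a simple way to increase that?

Try starting at pH 9.0. The cells grow well there, and since they acidify BHI overnight, you may get about four times the survivors. Add NaOH after autoclaving and cooling, filter, then add hemin and NAD right before inoculating.

That value is only lightly tested, so run 7.5, 8.5 and 9.0 with matched inocula on three days. Pick the winner by plate counts at 18 hours, because OD registers dead cells too. Don't try this with added ornithine, as some strains then generate base and crash.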